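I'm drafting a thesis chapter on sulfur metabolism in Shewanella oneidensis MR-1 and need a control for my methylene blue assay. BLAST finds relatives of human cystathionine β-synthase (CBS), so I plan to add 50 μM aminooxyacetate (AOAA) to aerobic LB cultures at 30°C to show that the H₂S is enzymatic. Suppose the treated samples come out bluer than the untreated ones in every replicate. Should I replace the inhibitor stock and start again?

No, bluer samples are what you should expect. AOAA at that dose increases H₂S release from MR-1 grown your way, so it won't serve as a low-sulfide control.

Your BLAST hits are annotated as cysteine synthases. Such enzymes resemble CBS but ordinarily spend sulfide to make cysteine. Most likely AOAA stops CysK from doing so while other enzymes go on releasing it, although extra production remains an alternative. When homology is all you have, this inhibitor may push the reading up or down.

Confirm the increase in matched cultures with and without AOAA, keeping samples within the assay's linear range and correcting for cell density. Then a practical way forward is to assay a cysK deletion and a complemented strain next to the wild type. Losing cysK gives substantially more H₂S, and supplying the gene again undoes that. You can conclude from this that cysK restrains net release, but not that CysK is the drug's target.

Keep the stock, present the rise as a finding, and leave any claim of CBS-derived H₂S out of the chapter.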